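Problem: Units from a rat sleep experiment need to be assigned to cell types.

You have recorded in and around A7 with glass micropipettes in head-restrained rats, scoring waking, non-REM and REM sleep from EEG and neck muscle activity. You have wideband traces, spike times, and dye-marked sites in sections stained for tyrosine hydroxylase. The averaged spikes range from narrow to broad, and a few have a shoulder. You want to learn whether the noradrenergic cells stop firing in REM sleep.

A quick sort by width would admit slow ordinary cells, and insisting on a shoulder or notch could discard most of the cells you want. Ordinary spikes lengthen in all phases together. Noradrenergic-type spikes have an unremarkable first phase followed by a disproportionately late trough, which a ratio reveals.

1. Pass all traces through the same 0.3–3 kHz filter, average each unit's spikes, and display the main peak upward.
2. Fix one rule for onset. Measure from there to the baseline crossing after the peak (D2) and to the next trough (D3).
3. Calculate D3/D2, the deciding measurement. Confirm your landmarks by checking that ordinary spikes come out near 1.5.
4. Plot D3 against D2. Expect ordinary units to hug a line, with candidates lying above it.
5. Make a histogram of the ratios without looking at sleep-wake firing. Start by treating values above about 1.7 as candidates, then shift the boundary into your own gap. If there is no gap, do not impose two classes.
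6. Label a candidate putative noradrenergic, with or without a notch, only if its dye mark lies among tyrosine hydroxylase-positive neurons. Put all remaining units in the other group, since shape alone overcounts.
7. Remeasure across states and firing rates, because much faster firing can nudge the ratio upward. Rerun the sleep comparison with borderline units switched between groups.
8. Take waking discharge near 1 Hz, with an interval coefficient of variation of 0.5 or less, as support. Never select on REM silence, because that is the question you are asking.

The boundary was drawn after the fact from limited data, without proof of each cell's transmitter. Recalibrate it if you change nucleus, electrode or filter, and label cells juxtacellularly if you need certainty.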